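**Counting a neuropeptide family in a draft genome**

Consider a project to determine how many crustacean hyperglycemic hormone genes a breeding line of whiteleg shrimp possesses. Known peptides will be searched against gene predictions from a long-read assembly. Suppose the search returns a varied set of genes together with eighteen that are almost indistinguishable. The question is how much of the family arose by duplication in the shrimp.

The answer depends on the DNA around the eighteen. This species harbours a nimavirus, approximately 280 kb in length, in multiple near-identical copies. Its hormone-like genes appear to account for part of the annotated family. They have reading frames, conserved domains and predicted introns, so examining a gene alone cannot establish its ownership.

The essential step is to align the relevant contigs and delimit their common block. Protein and profile searches then reveal its contents. A copy embedded among several large DNA virus genes, including for instance polymerase, capsid and envelope genes, is virus-borne. Very short contigs leave their copies unclassified.

Where the block is viral, reconstruction is the first thing to attempt. Build a consensus from genomic BLASTN matches, extend it to both ends, and retain matches above 95% nucleotide identity, a cutoff suited to these recent insertions. Then calculate:

Copies' worth of assembled virus = total matched length ÷ consensus length

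Compare this with the gene count. The two may differ because viral regions can be unevenly represented, so classify every gene by where it lies. State the virus-borne number separately, and carry the copies in distinct, ordinary host sequence forward to paralog analysis.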